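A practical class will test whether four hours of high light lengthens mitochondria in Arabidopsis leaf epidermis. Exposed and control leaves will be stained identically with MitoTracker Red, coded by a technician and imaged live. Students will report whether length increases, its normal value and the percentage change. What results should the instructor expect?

Model answer. Students might be expected to favour the longest organelles in exposed leaves, but coding the samples guards against that.

More important is that the controls also undergo a measuring procedure that acts on living material. Such a procedure can move the baseline and need not move all groups equally. Electrical pacing of cultured heart cells, for instance, can conceal genetic differences in beat duration, probably by overriding differences in starting voltage.

Staining is the shared procedure here. Limited evidence indicates that it makes Arabidopsis mitochondria look longer than encoded markers do, for an unproven reason. The class's "normal" length is thus likely to be too high, and the percentage change is uncertain.

The instructor should still expect an increase, since this strong response to light remains detectable with the dye. Students may report it, but should call their control value the length of stained mitochondria. For native length and the size of the response, they should measure unstained plants expressing a matrix-targeted fluorescent protein under both light conditions, using the same cell layer and each seedling's median length.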